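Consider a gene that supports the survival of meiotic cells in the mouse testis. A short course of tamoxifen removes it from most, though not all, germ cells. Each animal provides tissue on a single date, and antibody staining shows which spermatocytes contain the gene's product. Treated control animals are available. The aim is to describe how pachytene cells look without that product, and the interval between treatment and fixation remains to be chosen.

Sample every two days from the final dose, and adopt the earliest interval giving mostly negative pachytene cells at near-control counts per tubule.

This follows from two delays. A deleted cell loses its protein at time a, possibly within days because degradation needs no division, and dies at time b. It is informative only between a and b. If deficient precursors arrest, no new informative cells follow, whereas undeleted cells keep arriving. The negative fraction therefore rises around a and falls around b, so a generous wait mainly yields normal cells.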